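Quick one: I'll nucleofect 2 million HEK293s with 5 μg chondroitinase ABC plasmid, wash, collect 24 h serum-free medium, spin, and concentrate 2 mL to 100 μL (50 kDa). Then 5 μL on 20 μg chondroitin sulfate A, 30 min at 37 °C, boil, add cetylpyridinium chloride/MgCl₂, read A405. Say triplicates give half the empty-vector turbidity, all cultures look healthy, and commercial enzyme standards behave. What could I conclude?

Cetylpyridinium is a cationic detergent that forms insoluble complexes with long polyanions such as chondroitin sulfate, and A405 measures the light they scatter. Chondroitinase cuts the chains into fragments too short to precipitate, so turbidity falls as digestion proceeds.

DNA is also a polyanion and would be retained by your concentrator, so it's worth asking whether it could contribute. Each assay receives only 5% of the concentrate. Even if all 5 μg of plasmid survived the wash, that would be 0.25 μg against 20 μg of substrate. Two million cells contain roughly 20 to 30 μg of genomic DNA, so complete lysis would add only about 1 to 1.5 μg per assay, and healthy cultures will release a small fraction of that. The empty-vector medium carries a similar background, too. DNA can't account for a twofold difference.

You could conclude that the construct produces active chondroitinase that reaches the medium and degrades chondroitin sulfate A. With healthy cells, that is consistent with secretion. If turbidity is proportional to substrate over this range, roughly 10 μg has been cut below precipitable size in 30 minutes.

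To put a number on it, read the drop against your commercial enzyme curve to get equivalent units in 5 μL. Multiplying by 20 gives the activity recovered from the whole 24-hour collection, and dividing that by two gives the yield per million cells nucleofected.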